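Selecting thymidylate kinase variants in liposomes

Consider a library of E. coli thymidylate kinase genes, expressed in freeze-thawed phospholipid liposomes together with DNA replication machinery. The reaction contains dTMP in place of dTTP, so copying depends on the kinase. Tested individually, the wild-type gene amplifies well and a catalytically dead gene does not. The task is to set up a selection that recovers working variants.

Those controls leave open whether a kinase benefits only its own gene. Despite their charge, nucleotides can apparently escape such liposomes and feed inactive neighbors, even at one template per liposome.

Begin with a tighter membrane containing 30 mol% cholesterol, 35% DOPC, 25.2% DOPE, 8.4% DOPG and 1.4% cardiolipin. Then measure cross-feeding. Encapsulate the wild-type and dead genes separately, and incubate them alone and in a 1:1 mixture made after the final thaw, with DNase outside. Use template-specific qPCR to obtain amplification, A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. If the dead gene amplifies more in company than alone, it is being fed.

Replicate this with and without cholesterol, and choose the membrane with the highest A_active/A_inactive in the mixture that still yields enough active DNA. Cholesterol may roughly double this ratio, but suppression is partial, the evidence comes from one enzyme, and the best percentage is unknown. Before introducing the library, confirm enrichment with premixed templates, lowering the DNA concentration if it drops.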